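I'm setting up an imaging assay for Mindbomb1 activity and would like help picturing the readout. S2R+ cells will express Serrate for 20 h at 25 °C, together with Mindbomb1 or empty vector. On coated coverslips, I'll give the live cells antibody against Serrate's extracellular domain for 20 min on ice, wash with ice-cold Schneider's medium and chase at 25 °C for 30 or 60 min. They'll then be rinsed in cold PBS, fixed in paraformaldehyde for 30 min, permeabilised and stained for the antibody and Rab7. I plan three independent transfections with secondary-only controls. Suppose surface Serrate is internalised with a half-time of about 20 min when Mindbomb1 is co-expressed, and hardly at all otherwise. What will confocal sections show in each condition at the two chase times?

Think of a Serrate molecule on the surface as the coverslip goes onto ice. Endocytosis stops, antibody binds, and the wash leaves one labelled cohort. The cell loses some microtubules and may round slightly, so could it be too disturbed to traffic normally? Uptake resumes and microtubules regrow within minutes at 25 °C, which is a small lag against a 30 min chase. The final cold rinse then holds the molecule in place until fixation.

With Mindbomb1, your half-time puts about 65% of the cohort inside by 30 min and 88% by 60 min, or slightly less allowing for rewarming. Each molecule passes through early endosomes and reaches Rab7 compartments roughly 10 to 30 min after entry. Its antibody could eventually be degraded there, but erasing the signal would require destruction almost on arrival. Some dimming by 60 min is more likely.

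At 30 min with Mindbomb1, you should therefore see cytoplasmic puncta and a weakened rim holding about a third of the label, with some puncta Rab7-positive and others not yet. At 60 min the rim should be faint or undetectable, and a greater share of puncta should overlap Rab7 or sit inside Rab7 rings. With empty vector, expect a persistent surface outline at both times, with few internal puncta and Rab7 vesicles largely free of label.

Compare sections through the nucleus, since surface patches can look internal in the flat cell edges. Score the internal fraction per cell, because Mindbomb1 cells may start with less surface Serrate and look dimmer overall.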